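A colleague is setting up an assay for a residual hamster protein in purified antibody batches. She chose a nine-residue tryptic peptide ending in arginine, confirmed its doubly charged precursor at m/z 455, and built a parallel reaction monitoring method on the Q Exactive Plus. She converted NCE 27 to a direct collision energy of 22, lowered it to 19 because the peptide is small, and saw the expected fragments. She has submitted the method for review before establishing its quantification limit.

The adjustment goes in the right direction but probably stops well short. For this class of peptide, fragment signal tends to be greatest at a direct collision energy of 10-12, around half the converted figure. Seeing the expected ions at 19 does not show how much signal has been lost, most likely through further breakage of those ions.

Before validation, she should acquire a series beginning at the instrument's floor of 10 and rising in increments of 2 until the response is plainly lower. She should then chart individual and combined areas for approximately ten leading fragments. An uninterrupted decline would be an acceptable outcome. It should be documented as a maximum at the lower limit, since nothing below 10 can be examined.

The antibody digest may interfere with intense fragments, so the final energy should follow the curve of a quantifier that is clean in that matrix, with qualifiers strong enough to verify ratios. Triplicate runs against NCE 27 should complete the work. That check matters because the suggested range has only narrow experimental support.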